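A hasty reader would say that an enzyme controls when flies are active, because overexpressing it in clock cells shifts activity between day and night relative to the parent strains. But unrelated proteins can do that too, possibly by burdening the cells. The parents make no extra protein at all.

I've also been reading about light-based assays for tagged cargo in delivery particles. Particles without the tag can register above buffer, perhaps through weak activation of the detection enzyme. In both cases the control lacks the load as well as the special ingredient.

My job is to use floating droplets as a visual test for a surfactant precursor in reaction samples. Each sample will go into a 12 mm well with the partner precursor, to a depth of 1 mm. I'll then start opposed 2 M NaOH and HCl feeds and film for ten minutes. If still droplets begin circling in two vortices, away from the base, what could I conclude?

Starting the pumps imposes a general load along with a specific reaction, and the load can answer in the reaction's place. My feeds correspond to the extra protein or the particles. As with scarce cargo, background might be the entire reading, and I'd call empty samples positive.

I could conclude only that the liquid circulates. Opposed molar feeds can make those vortices at this depth with either precursor missing, possibly by buoyancy, so their direction is no signature of Marangoni flow.

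I'll run a precursor-free sample matrix, the sample without its partner, and a known positive, keeping feeds and depth identical. I'll log circulation and clustering separately. Gathering near the base is the behaviour that depends on surfactant formation, so that is my candidate readout. I'll call a sample positive only if it clusters droplets and both omission runs don't.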